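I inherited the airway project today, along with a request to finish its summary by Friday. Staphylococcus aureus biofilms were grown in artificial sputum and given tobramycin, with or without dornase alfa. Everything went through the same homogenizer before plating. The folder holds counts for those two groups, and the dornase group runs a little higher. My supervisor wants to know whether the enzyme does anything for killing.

I am tempted to write "no benefit," but what founded each colony? If clumps survived the homogenizer and dornase broke them apart, I would get more colonies per living cell, possibly concealing extra deaths.

I need dornase-only and vehicle groups to see whether the enzyme itself lifts counts. I also need micrographs of what goes onto the agar. Should clump sizes differ, I will wash out the tobramycin, disperse every group to matching sizes, verify that this leaves control cells viable, and recount. For Friday, I can say only that masking is possible and unproven.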